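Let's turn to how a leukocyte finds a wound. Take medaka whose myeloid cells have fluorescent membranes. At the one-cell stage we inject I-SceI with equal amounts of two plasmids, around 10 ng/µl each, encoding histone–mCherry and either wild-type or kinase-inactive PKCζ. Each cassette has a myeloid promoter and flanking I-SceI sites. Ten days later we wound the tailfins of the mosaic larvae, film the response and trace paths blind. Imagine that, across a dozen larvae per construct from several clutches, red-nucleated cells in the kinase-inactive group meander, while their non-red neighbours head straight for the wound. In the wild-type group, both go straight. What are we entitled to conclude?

The obvious reading is that kinase-inactive PKCζ disrupts steering in the cells that express it. Their non-red neighbours reach the same wound through the same tissue, so the attracting signal is intact, and the wild-type group shows that neither a red nucleus nor extra PKCζ is enough to make a cell wander.

We might hesitate because the marker and the kinase are on separate plasmids. Does a red nucleus really identify a cell carrying both? Usually it does, since co-injected plasmids tend to be joined and integrated together, and both cassettes use a myeloid promoter. There will be exceptions, so we should ask which way they push. A red cell lacking the mutant would go straight, and a non-red cell carrying it would meander. Both errors make the populations look more alike. They could hide an effect or shrink it, but they could not create the contrast we see, repeated across larvae and clutches and scored blind. The straight paths of the neighbours also suggest that few of them express much mutant kinase unmarked.

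So our first reading holds. Kinase-inactive PKCζ acts within the leukocyte to impair directed migration, and any mislabelling means that we have slightly underestimated its effect. Since this mutant works by competing with the endogenous enzyme, we have good evidence that a leukocyte needs its own PKCζ-type kinase activity to hold a course towards a wound.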